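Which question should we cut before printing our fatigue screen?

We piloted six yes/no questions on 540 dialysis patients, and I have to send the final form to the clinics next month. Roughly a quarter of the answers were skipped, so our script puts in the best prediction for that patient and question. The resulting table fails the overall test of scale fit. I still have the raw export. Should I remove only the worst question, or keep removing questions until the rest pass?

Best answer: Cut nothing yet, because you may have six good questions.

Your script gives "yes" to every patient whose chance is just above one half and "no" to everyone just below. A Rasch model expects a gradual rise in probability, and re-estimating its parameters cannot accommodate that jump. The Q1 test, which checks item counts within score groups, reports it as misfit. With a quarter of the cells filled this way, a sound short scale may fail more often than it passes, even when skipping is pure chance.

Make the decision in this order.

1. Return to the raw export. This matters most. Fit the Rasch model by marginal maximum likelihood with the gaps left open, and rerun Q1. Get scalability H from pairwise tables. Expect lower reliability than full data would give, and a modest excess of false rejections.
2. If a later step demands filled cells, calculate p = 1/(1 + exp(δ − θ)) from question difficulty δ and patient fatigue θ, and draw "yes" with probability p. Do so only for patients with four or more answers, retaining the others as recorded. Publish the difficulties from step 1, since even draws distort their spread.
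3. Test fit again among patients who answered everything. Do not rely on their parameter estimates, because the most exhausted patients may skip more, and your data cannot exclude that.
4. Simulate many pilots from the fitted model. Delete answers at your rates, both at random and depending on fatigue, trying heavier loss at each end. Run your entire analysis, and compare rejection rate, H, reliability, latent variance and difficulty spread with the undeleted versions.

The evidence on the size of these effects is narrow, so trust your own simulation for magnitudes. Consider cutting a question only if its misfit persists in the observed answers and exceeds what your pipeline produces by itself.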